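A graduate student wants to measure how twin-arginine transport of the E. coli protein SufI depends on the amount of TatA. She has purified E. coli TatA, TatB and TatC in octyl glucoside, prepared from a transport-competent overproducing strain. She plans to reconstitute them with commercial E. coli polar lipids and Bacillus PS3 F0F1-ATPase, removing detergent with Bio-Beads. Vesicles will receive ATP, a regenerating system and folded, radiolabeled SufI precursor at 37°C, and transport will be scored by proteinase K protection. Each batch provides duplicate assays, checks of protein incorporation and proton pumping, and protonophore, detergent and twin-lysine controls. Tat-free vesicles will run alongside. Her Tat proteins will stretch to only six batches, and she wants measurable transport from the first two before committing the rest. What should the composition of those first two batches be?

TatB and TatC form the receptor that binds SufI, and many copies of TatA then gather to move it across. Equal amounts of the three would probably give little transport, so it is tempting to load as much TatA as possible. But TatA works by weakening the bilayer. Once the receptors are supplied, extra copies may aggregate or leak protons, draining the force that drives transport. We should expect activity to level off and perhaps fall. Since the best ratio in these vesicles is unknown, two different levels are safer than one extreme.

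Now consider what could make both batches fail. The proteins came from a strain that transports, which argues against defective constructs, although purification could still have harmed them. Poor incorporation and an inactive ATPase would show in her checks. The ATPase's Bacillus origin is no obstacle, because it only has to pump protons. Folded SufI might resist proteinase K, but the detergent and Tat-free controls would expose that.

What her checks cannot reveal is something the native membrane supplied that purification left behind. Commercial polar lipids provide the main phospholipids, but solvent extraction selects against molecules with long, water-loving sugar chains. One such molecule is MPIase, an inner membrane glycolipid that helps hydrophobic protein segments enter the bilayer. Tat transport requires a signal peptide to insert deeply and TatA to rearrange around it, so a need for this helper is plausible. She cannot count on enough accompanying her purified proteins, and if it is required, no amount of TatA is likely to compensate.

That requirement is an inference, and less certain than the need for excess TatA. Comparing vesicles with and without MPIase would test it, but would spend a batch on the condition more likely to fail. Her immediate goal is a signal, and including a natural membrane component carries little expected penalty beyond the work of obtaining it.

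She should therefore make both batches with polar lipids supplemented with purified MPIase, using a few percent of lipid mass as a starting guess. Both should contain the same amounts of ATPase and equimolar TatB and TatC, with about ten TatA per TatC in the first and forty in the second. The Tat-free vesicles should receive the same supplemented lipids.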